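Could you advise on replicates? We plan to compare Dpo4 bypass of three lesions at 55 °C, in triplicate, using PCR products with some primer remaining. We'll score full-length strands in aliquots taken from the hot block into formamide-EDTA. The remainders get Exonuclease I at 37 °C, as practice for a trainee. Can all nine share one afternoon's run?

Your tubes will cool with an enzyme and its substrates still together. Such mixtures go on changing, so a late measurement can misrepresent the starting material. Unfixed, thawed brain, for instance, digests itself during warm staining and reveals fewer neurons.

Here, Dpo4 can extend loosely paired primers at 37 °C, making dimers that Exonuclease I cannot digest. That may well happen in the trainee's tubes. To bias your comparison, though, it would have to happen before sampling, and your aliquots are stopped straight from 55 °C.

Dimers formed during digestion cannot reach the material you score, so run all nine together as planned. Give each the same time at 55 °C, resolve the aliquots on a denaturing gel, and compare the full-length fractions across the three lesions.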